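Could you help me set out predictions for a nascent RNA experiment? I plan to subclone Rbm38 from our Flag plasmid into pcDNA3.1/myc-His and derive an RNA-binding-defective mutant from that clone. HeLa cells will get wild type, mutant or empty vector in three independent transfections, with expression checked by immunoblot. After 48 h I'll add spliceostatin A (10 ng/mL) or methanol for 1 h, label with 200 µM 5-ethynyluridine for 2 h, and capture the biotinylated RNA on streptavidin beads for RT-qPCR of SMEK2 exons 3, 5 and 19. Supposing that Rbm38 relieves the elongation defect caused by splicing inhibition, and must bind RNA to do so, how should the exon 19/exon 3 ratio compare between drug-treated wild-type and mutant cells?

The exon 19/exon 3 ratio should be higher in drug-treated wild-type cells than in mutant cells. Spliceostatin A should deplete distal nascent RNA, and wild type should restore the ratio towards its methanol value, while the mutant stays low, near empty vector.

Could the move from Flag to Myc-His undo this? The new tag would have to largely inactivate Rbm38, which is unlikely for a short C-terminal addition away from the N-terminal RNA-binding domain. Both proteins also share the tag and vector, so a modest effect would alter the size of the gap without reversing it. With comparable expression on your immunoblot, the prediction holds: wild type above mutant.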